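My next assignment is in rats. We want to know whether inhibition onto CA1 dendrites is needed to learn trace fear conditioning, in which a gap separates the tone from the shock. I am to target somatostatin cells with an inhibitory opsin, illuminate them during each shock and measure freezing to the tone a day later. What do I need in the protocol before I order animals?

The shock will always arrive with those cells silent, yet my test would leave them active. In mice, hippocampal somatostatin silencing during shock leaves an association that is expressed when the silencing recurs. Even there the picture varies from lab to lab. For rats in a trace task, it gives me a reason to look before I interpret weak tone freezing as failed learning.

I'll keep the tone test and add tone-free sessions in the conditioning box and an unfamiliar box, balancing which comes first. The mouse timings are worth trying: about 24 hours after training, 5 minutes off, 3 on and 2 off, with unchanged light delivery. My baseline will be the 2 minutes just before onset.

Silencing might make rats immobile regardless of learning, so I need a light test before conditioning and opsin rats conditioned without light, as well as fluorophore controls. A reversible increase in either box, limited to the paired opsin group, would mean they stored some fear association. I'll order enough rats for all three groups.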